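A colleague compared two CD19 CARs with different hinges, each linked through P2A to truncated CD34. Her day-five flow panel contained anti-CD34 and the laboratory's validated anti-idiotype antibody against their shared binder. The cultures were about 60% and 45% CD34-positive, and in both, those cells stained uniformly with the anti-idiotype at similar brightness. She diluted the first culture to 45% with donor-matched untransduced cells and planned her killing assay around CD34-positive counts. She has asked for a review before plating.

Her plan is sound, and she should plate the assay as designed.

Matching cultures on a linked marker misleads when the marker is the only evidence that the receptor is present. A construct can yield plenty of CD34 and very little CAR, and its weak response then looks like a functional property of the hinge. With a binder that cannot be stained, that possibility calls for an anti-CD3ζ western blot before any normalization.

Here, the anti-idiotype antibody detected the CAR itself, on the final constructs, in the cultures she will use. It showed that CD34-positive cells carry similar amounts of receptor in both arms. It also established surface display, which a blot of total protein cannot do, so there is no reason to spend cells on lysates.

Her dilution is the usual one: three parts of the 60% culture to one part untransduced cells gives 45%. With effector-to-target ratios calculated from CD34-positive counts, both arms will have matching numbers of CAR-bearing cells and total T cells.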